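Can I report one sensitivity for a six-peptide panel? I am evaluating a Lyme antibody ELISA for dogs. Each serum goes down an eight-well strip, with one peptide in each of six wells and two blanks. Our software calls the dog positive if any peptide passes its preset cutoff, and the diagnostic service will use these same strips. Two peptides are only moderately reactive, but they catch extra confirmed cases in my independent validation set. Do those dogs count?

Yes, they count. Divide the confirmed cases positive in any well by all confirmed cases, and report specificity under the same rule. Such a figure can overstate sensitivity when the final test coats the peptides together, where weaker responses may disappear, probably through loss of two-armed antibody binding. Your service keeps one peptide per well and combines only the numbers, so you have measured the test it will actually use. Should anyone later propose a shared coating, check it against these strips on identical sera, since labs report inconsistent outcomes.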